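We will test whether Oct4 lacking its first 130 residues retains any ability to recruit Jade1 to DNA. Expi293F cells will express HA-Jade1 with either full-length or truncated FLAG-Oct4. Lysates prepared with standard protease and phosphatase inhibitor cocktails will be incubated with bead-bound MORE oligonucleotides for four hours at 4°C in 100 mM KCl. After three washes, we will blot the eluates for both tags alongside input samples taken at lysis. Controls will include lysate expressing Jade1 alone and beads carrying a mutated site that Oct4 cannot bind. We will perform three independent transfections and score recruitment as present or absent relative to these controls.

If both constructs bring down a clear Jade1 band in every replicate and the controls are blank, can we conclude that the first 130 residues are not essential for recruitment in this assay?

Removing the first 130 residues should leave the POU DNA-binding domain essentially intact, so the truncated protein can reasonably be expected to occupy the MORE site. The FLAG blot of the eluates will show whether it does. What matters is whether Jade1 could reach those beads by a route that does not depend on the truncated protein.

The most plausible route is endogenous Oct1, which is present in 293-derived cells and also binds MORE sequences. However, it would be equally available in the lysate expressing Jade1 alone, so a blank result there argues strongly against it. The same control covers Jade1 binding the oligonucleotide itself or arriving with its endogenous HBO1 partners. Because MORE binds dimers, one might also worry that a full-length Oct4 partner could supply the missing region, but these cells are not expected to express appreciable Oct4 and the two constructs are transfected separately.

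The fairly low salt and long incubation could encourage sticking or aggregation, perhaps more so with a truncated protein. Such material should also appear on beads carrying the mutated site, which your scenario has as blank. Degradation or loss of a modification during the four hours is possible despite the inhibitors, and inputs taken at lysis would not reveal it. That would mainly complicate a missing band, though, and is a poor explanation for a clear, site-dependent band in three independent transfections.

Overexpression could conceal a substantial loss of affinity, and a lysate cannot distinguish direct contact from bridging by another protein. Neither undermines your claim, since you ask only whether any recruitment remains under these conditions. For that purpose, scoring presence or absence is appropriate, and the two constructs need not be expressed at identical levels.

Yes, with that outcome you can conclude that the first 130 residues are not essential for Jade1 recruitment in this assay. I am confident that the design supports this wording, and I recommend proceeding as proposed.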